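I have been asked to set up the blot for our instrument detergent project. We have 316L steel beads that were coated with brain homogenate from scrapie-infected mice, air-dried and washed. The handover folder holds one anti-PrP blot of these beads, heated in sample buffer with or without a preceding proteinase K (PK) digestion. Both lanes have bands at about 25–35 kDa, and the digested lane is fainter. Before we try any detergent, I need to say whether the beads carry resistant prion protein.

My instinct is to look for the core at 19–30 kDa and, finding none, blame the enzyme. But that expectation comes from homogenate. This PrP was digested while dried onto steel, where it can survive as weaker bands without dropping 6–8 kDa. If I insist on the drop, I could pass contaminated beads as clean. What I really need to know is whether normal PrP disappears under the same treatment, and the folder has no uninfected beads to tell me.

Here is what I will run.

1. I will coat beads with infected or uninfected homogenate, drying and washing them identically.
2. I will prepare both bead sets and both free homogenates with and without PK.
3. I will start at 25 µg/mL PK for 30 minutes at 37°C, shaking to keep the beads suspended.
4. I will add reducing sample buffer straight to the digests so that released fragments are kept, then heat for 10 minutes at 95°C.
5. Treating the supernatants as infectious, I will load equal bead equivalents, probe with a core antibody and inspect both size regions.

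Both bead sets must show clear PrP without PK. With PK, both uninfected samples must clear and infected homogenate must shift. If all that holds, anything persisting on infected beads is resistant, wherever it runs and with no fixed intensity ratio. If uninfected beads keep signal, I will titrate PK until they clear.

For the detergent runs, I will count unshifted survivors as contamination, alongside water-treated and sodium hydroxide-treated beads. I will confirm seeding by real-time quaking-induced conversion, using the largest bead load that leaves uninfected controls negative. Claiming loss of infectivity would take a bioassay.

The evidence for this pattern is narrow and qualitative, and shielding of cleavage sites is only a possible explanation. An N-terminal antibody could tell me whether our surviving protein is really full-length.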